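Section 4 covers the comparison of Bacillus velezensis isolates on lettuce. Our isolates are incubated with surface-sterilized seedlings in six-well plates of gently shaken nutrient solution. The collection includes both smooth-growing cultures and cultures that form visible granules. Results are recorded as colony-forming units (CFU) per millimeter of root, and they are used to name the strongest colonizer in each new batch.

A quick wash-and-plate ranking can place an excellent colonizer last. Granular isolates may coat roots in bulky biofilm, most of which can be lost with the rinse.

1. Inoculate two groups of six or more similar seedlings per isolate, plus imaging spares, and incubate for 48 hours. Two groups are needed because harvesting destroys the root.
2. Dip every root slowly in fresh medium twice. Never continue until the granules are gone, because that deepens the bias against aggregating isolates.
3. Photograph spares before lifting them and after dipping. Plates cannot reveal what was discarded.
4. Harvest group one to count the population that withstands rinsing.
5. Stand each whole seedling from group two beside an identifiable sterile seedling in fresh, uninoculated medium. Shake at about 90 rpm for 48 hours, then dip and harvest the recipient. This is the key addition, since easily shed biofilm can still found new colonies.
6. Record root lengths and vortex each root for five minutes with glass sand in 1 mL of saline. Check dispersal microscopically, because a clump or chain yields only one colony.
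7. Plate dilutions. To allow for root size, calculate CFU/mm as (colonies × dilution factor × suspension volume) ÷ (plated volume × root length in mm).
8. Order isolates by mean log CFU/mm in each assay, and accept a shared leader. Where the orders conflict and photographs show large losses, favor the recipient counts, because the direct counts are lower bounds.
9. If labeling is possible, compete finalists one-to-one against a common reference as a separate check.

Recipient counts also suffer rinsing losses, and no correction factor exists. Support for this approach is limited to one Bacillus lineage in hydroponics, so repeat the photographs for each batch and use pots before claiming any benefit in soil.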